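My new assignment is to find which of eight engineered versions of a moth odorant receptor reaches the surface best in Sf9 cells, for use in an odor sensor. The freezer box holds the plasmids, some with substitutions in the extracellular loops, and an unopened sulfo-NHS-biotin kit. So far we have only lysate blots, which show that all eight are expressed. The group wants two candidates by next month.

Before opening the kit, I need to know whether it can see this receptor. It reacts with accessible amines, mostly lysines, so a surface protein with none available looks undelivered. Lipid-tagged mouse TMC1 is largely missed, probably for that reason. My loop substitutions add another worry, because they could change labeling while delivery stays the same. Neither a loading control nor a leakage control would warn me.

I will model the exact parent and list its outward-facing lysines, striking any that are buried, membrane-adjacent or salt-bridged. I can use the kit if some survive, none of the eight designs disturbs them, and a version known to reach the surface labels far better than an ER-retained one. Results for another moth's receptor would not settle this.

If any condition fails, this is my plan.

First, I will coexpress every design with EGFP-CAAX, checking that it outlines Sf9 cells. Surface-targeted and ER-retained parents go into each round, and coreceptor expression stays constant.

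Second, I will add C-terminal mCherry for detection. If the fusion causes trouble, I can stain permeabilized cells, provided the antibody distinguishes my two controls.

Third, I will have someone code the dishes, then collect confocal sections with sharp edges under unchanging acquisition and threshold rules.

Fourth, I will calculate each cell's thresholded Manders coefficient. The numerator is green intensity in pixels where green and red both pass threshold. The denominator is all green intensity above threshold.

Fifth, I will compare means from separate transfections, choosing the sample size from how much the controls scatter. Designs within replicate variation share a rank.

Sixth, I will blot purified plasma membrane from the front-runners, normalized to Na/K-ATPase. Some internal membrane will come along, so I need an ER marker and the retained parent as a baseline.

A design supported by both images and fractions stays in, even if it biotinylates poorly. I cannot claim a fine ranking or infer insertion from overlap, and my controls must show that the approach works in insect cells. Odor responses will need their own test.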